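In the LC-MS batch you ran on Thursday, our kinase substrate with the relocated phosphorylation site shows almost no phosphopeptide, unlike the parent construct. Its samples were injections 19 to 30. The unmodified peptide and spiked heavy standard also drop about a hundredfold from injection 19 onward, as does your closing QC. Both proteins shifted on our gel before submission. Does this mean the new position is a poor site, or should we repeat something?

No, this batch can't tell you whether the new position is a poor site, and we should repeat injections 19 to 30. The heavy standard and closing QC don't depend on your kinase reaction, so their hundredfold drop points to a failure in our run. A loss that large could easily hide a good phosphopeptide signal, and normalising to the standard won't recover a peak below the detection limit.

The likeliest cause is a failing spray or fouled emitter, followed by an injection fault or a leak or blockage in the LC. Because the drop begins with your first relocated-site sample, something in those vials, such as detergent or particles, could also have triggered it.

Here is what we propose:

1. We will review the traces around injection 19. Unstable spray current or lost background ions would implicate the source, altered pressure or retention times the LC, and normal background with weak peaks the injection. A polymer series would suggest contamination.
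2. We will fix the fault and confirm that a fresh QC gives its usual response.
3. We will inject one affected sample followed by another QC. If the signal collapses again, the samples need cleanup or a fresh digest.
4. We will then rerun both constructs in interleaved order, with blanks and a QC every five or six injections.

You shouldn't need to repeat the kinase reactions unless too little material remains. Please keep any leftover reaction or digest frozen, and tell us if the two constructs were prepared differently.

The gel shift is encouraging, although it could come from phosphorylation elsewhere in the protein. Please send us the new sequence so that we can confirm the method targets the right peptide, since moving a site can change its mass, cleavage and ionisation. If the rerun shows a normal standard, little phosphopeptide and no loss of unmodified peptide relative to a no-kinase control, you can reasonably call it a poor site.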